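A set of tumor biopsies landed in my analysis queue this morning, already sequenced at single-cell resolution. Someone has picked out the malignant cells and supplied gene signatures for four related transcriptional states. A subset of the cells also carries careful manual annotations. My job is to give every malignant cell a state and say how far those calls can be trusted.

What I need above all is four scores with a common baseline. Default binned scoring won't guarantee that. Strong markers tend to sit in the top expression bin, whose members differ too much to serve as each other's controls. The resulting error is specific to each signature and can hand most cells to one state. Using the entire bin as background leaves the mismatch intact, and rank-based scores can have unequal ranges too. So Adjusted Neighborhood Scoring is my first choice.

I'll put the malignant cells from all biopsies in one matrix, to keep controls consistent, and line up the genes by their mean log-normalized values. I'll set c to 100. Any signature gene in the highest c/2 positions has to go, because too few genes lie above it for a match. A depleted signature will need extra markers or a smaller c.

Then comes the important part. For each signature, I take its genes out of the lineup, compute a moving average across c adjacent gene means, and find the closest window for every marker. Within a cell, each marker contributes its expression less the mean expression of that window's genes. The average contribution is the score, and the largest of the four decides the call.

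To judge the calls, I'll check that all four scores center near zero and that none leads in every manually annotated group. On the annotated cells, I'll also compare the balanced accuracy of my calls with ten-fold cross-validated logistic regression on the same scores. If regression does much better, the scales still disagree. If both do poorly, the signatures need work.

I'll deliver the scores with the labels, since some cells may be between states, and note that winning a relative comparison doesn't demonstrate that a state occurs in these tumors.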